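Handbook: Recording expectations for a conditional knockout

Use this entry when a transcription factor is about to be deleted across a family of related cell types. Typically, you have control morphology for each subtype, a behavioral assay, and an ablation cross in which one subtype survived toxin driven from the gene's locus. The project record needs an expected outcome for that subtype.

Writing "unaffected" mistakes survival for absence of expression. Levels too low to kill through the toxin can still shape a cell.

1. Quantify the survivors' transcript in control tissue against knockout background, because the prediction requires real expression.
2. If it is present, identify traits that track expression across subtypes. Predict that survivors shift with the others, since even the lowest subtype can go lower.
3. Score how well the associated behavior is performed, because pass-or-fail tests hide partial deficits.

Evidence covers only one factor, so run a pilot.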